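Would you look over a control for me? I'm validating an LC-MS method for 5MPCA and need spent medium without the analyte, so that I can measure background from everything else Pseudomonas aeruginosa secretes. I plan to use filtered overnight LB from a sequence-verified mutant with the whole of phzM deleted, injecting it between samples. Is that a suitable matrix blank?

Yes, it is. Trouble arises when a phzS mutant is trusted to supply 5MPCA, because in at least one strain its overnight LB supernatant contains very little. Labs differ on that, so anyone needing a source should check it by LC-MS, with E. coli expressing phzA-G, phzM and late-frameshifted phzS as the default. You need the compound to be absent, and your strain lacks PhzM, the enzyme that makes it. What happens downstream has no bearing on that. Use the phzM filtrate as your blank, as planned.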